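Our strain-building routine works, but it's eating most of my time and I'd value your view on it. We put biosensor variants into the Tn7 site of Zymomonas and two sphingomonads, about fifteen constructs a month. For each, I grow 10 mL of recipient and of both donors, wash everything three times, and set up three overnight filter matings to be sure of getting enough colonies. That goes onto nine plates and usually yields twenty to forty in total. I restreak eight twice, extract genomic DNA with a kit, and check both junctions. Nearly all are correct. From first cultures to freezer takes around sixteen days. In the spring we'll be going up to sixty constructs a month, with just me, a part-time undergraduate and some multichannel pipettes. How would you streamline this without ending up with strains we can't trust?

Since nearly all your clones are correct, I'd cut the screening first. Pick three colonies, restreak once on selection, and replace the kit with colony PCR or a boiled lysate in 96-well plates. Keep both junctions, add a reaction for the empty site to catch mixed colonies, and freeze two clones. That alone should save three to five days and much of the handling.

Next, work on yield, because twenty to forty colonies from three matings leaves little room to shrink. Using one construct in each host, compare your filters with spots directly on agar, trying log-phase recipients and recipient to donor ratios of 1:1 and 5:1. Also try a fourth strain carrying a conjugal helper such as pEVS104, in the same amount as your construct donor and counterselected the same way. It can raise Tn7 yields in Novosphingobium even when the donors already carry RP4. Your hosts may differ, so mate with and without it and keep it where it helps. One gentle wash is usually enough to remove antibiotics. Try a few hours of nonselective recovery before plating too. If Zymomonas remains poor, restriction is a likely cause, and a restriction-deficient recipient would help if that background suits your experiments.

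Once a single spot reliably gives five to ten colonies, move to deep-well blocks. Grow one flask of each recipient, the transposase donor and any conjugal helper, plus 1 mL of each construct donor. Mix with the multichannel, pellet, spot onto agar in 24-well plates, and spread each mating on one selection plate. Repeat the occasional failure in the next batch instead of doing everything in triplicate, and keep filters for any host that needs them. DAP-requiring donors, if you aren't using them already, make a single restreak much safer.

For trust, the main new risk is swapping similar variants, which junction PCR won't detect. Sequence each plasmid before mating, then the variable region from the culture you actually freeze. Include a backbone PCR to catch whole-plasmid integration, and run recipient-only and no-transposase controls for each host per batch.

I'd run fifteen constructs a week on a fixed schedule, with the undergraduate handling plates, printed labels and PCR. Expect ten to twelve days per batch. Before spring, put one batch through both the old and new checks to confirm they agree.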